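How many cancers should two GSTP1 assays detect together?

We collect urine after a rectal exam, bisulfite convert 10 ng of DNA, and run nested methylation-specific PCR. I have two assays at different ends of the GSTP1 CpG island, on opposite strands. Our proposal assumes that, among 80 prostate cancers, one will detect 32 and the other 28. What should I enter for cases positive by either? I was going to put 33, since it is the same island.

Best answer: Enter about 44. An island may be methylated throughout, but your tube holds few tumor copies. Fragmentation separates its ends, and conversion makes the strands separate templates. Each assay therefore draws on its own small pool of molecules, and they often detect different men. The rectal exam does not eliminate this dropout, and nesting cannot amplify an absent template.

Begin with independence: U = a + b − ab/N = 32 + 28 − (32 × 28)/80 = 48.8. Then discount modestly, because both assays depend on how much DNA the tumor sheds. With M as the larger count, M + 0.7(U − M) gives about 44.

Repeat this for controls, since false positives accumulate too.

The 0.7 rests on thin evidence, and a particular pair could be largely redundant or effectively independent. Run both on pilot urines, count the cases C positive by either, and estimate your own factor as (C − M)/(U − M), using the pilot's counts throughout. Keep both if the extra cancers justify the lost specificity.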